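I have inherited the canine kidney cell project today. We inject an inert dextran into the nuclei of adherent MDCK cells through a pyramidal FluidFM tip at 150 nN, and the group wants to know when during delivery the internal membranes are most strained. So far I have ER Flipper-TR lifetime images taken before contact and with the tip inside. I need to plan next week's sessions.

My instinct is to call the inserted frame the peak, but these recordings may stop too soon. Removing a pyramid seems to stress the cell afresh, pushing envelope and ER lifetimes higher still, even without injection.

Above all, then, I need an 18–40 second image immediately after retraction. I will also image baseline, the whole hold and five minutes afterwards, with hold time and retraction speed unchanged between cells.

I will fit envelope, ER and contact site separately by two-exponential reconvolution, fixing the short component per image and reading the long one. Inserted minus baseline gives me loading. First retracted minus last inserted gives me withdrawal, and a positive value cannot be passive relaxation. It must exceed changes in untouched cells and cells left indented equally long. Even then I can only say probable stress, because Flipper reports lipid packing.

I will also try sharpened cylinders of similar stiffness, which should load more locally and avoid the rise. Support for this is thin and comes from human cells, so an MDCK pilot comes first.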